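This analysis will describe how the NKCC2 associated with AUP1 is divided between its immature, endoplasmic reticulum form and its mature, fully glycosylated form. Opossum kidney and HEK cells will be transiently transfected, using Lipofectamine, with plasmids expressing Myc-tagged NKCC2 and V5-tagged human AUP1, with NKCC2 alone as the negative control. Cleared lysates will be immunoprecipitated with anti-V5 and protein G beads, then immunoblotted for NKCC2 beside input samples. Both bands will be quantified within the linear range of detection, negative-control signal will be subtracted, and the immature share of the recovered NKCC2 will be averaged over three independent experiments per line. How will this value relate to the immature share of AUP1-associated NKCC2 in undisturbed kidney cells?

A newly made NKCC2 molecule sits in the endoplasmic reticulum carrying immature glycans. There it can meet AUP1, which resides in that membrane and on lipid droplets. It acquires mature glycans only after leaving for the Golgi, by which point it is largely out of AUP1's reach. Location should therefore make the associated pool overwhelmingly immature in undisturbed cells.

Overexpression could drive contacts that are rare at normal levels, and the NKCC2-only control would not reveal these, since it measures binding to antibody and beads. Transient expression also tends to enlarge the immature pool. However, the extra contacts would still occur in the endoplasmic reticulum. They could greatly increase the amount recovered while barely changing a share that is already near its ceiling.

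Lysis then removes the compartment boundaries, and during incubation mature NKCC2 could meet AUP1 for the first time. This would lower the immature share, but a large shift would require substantial new binding in dilute detergent extract that survives washing. A minor contribution is more likely. If a prominent mature band appears, mixing lysates from separately transfected cells would test for it. Glycan maturation itself effectively stops on cold lysis.

The measured share should therefore be high and a reasonable approximation of the share in undisturbed cells, wherever the two proteins associate, with any faint mature band interpreted cautiously. It will not establish how much NKCC2 binds AUP1 at native levels, or what fraction of total NKCC2 is immature.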